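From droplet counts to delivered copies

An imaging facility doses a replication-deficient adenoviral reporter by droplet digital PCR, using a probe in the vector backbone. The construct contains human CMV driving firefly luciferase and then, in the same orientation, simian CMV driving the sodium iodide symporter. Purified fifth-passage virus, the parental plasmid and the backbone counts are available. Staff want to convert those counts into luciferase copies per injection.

Each positive droplet arises from DNA containing the probe's target, whatever has happened elsewhere in that molecule. These molecules descend from repeated rounds of viral replication, during which human and simian CMV can recombine despite being only about 61% identical. The product retains a hybrid promoter, the symporter and the backbone, but lacks luciferase. Any growth advantage enriches it, and it can dominate by the third passage. Backbone counts may therefore greatly overstate the luciferase dose.

1. Let N be the concentration of genomes and f the fraction retaining luciferase. Both intact and deleted genomes carry the backbone, so its Poisson-corrected concentration is B = bN, where b is the assay's detection factor.

2. Add an assay inside luciferase, with detection factor g. It reports G = gfN. A symporter assay would not help, because that gene survives deletion.

3. Divide to remove N. In the virus, G/B = (g/b)f.

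4. Run both assays on parental plasmid, cut outside the amplicons. Here f = 1, so G/B = g/b.

5. Divide again to remove the detection factors: f = (G/B in virus) ÷ (G/B in plasmid).

6. Multiply the backbone copies per injection by f to obtain luciferase copies. A genome can retain the short amplicon while being damaged elsewhere, so f is a ceiling on the intact fraction.

7. Confirm the structure by digesting viral and plasmid DNA side by side. Deletion weakens the luciferase fragment relative to the backbone and creates bands predictable from the hybrid promoter map.

If f is well below one, the remedy is to remove the homology. Rebuild with human CMV and an unrelated promoter such as EF1α, using different polyadenylation signals. Evidence on the human and simian pair is sparse and qualitative, and supplies neither a standard value of f nor a safe identity threshold. Measure each construct, including the rebuilt one, at the passage you will inject.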